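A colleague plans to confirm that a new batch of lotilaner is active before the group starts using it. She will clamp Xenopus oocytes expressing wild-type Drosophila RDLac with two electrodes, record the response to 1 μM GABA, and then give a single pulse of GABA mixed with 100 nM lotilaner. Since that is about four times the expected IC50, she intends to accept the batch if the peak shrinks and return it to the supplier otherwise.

This plan is likely to reject a good batch. On receptors that have never met the drug, 100 nM lotilaner with 1 μM GABA makes the first peak about 30% larger on average. Peak inhibition appears on the second pulse, at roughly 30% below baseline, so she would stop one pulse too early.

The IC50 near 25 nM is valid for preincubation, cumulative dosing and 10 μM GABA. It does not predict the first response. Fipronil has similar potency in that assay, yet inhibits from pulse one.

She should revise the recording as follows.

1. Hold unexposed oocytes at −80 mV. Give five 30-second pulses of 1 μM GABA at one-minute intervals, keeping the agonist near EC10 or below to limit desensitization. Continue if the last responses are stable and clearly measurable.
2. Without preincubation, give at least two pulses of GABA plus 100 nM lotilaner. This is the change that matters most.
3. Divide each pulse's peak, and its current at 30 seconds, by the corresponding value from that cell's fifth baseline pulse.
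4. In separate wild-type cells, repeat with 100 nM fipronil and with 100 nM inactive enantiomer of known chiral purity. Fipronil should inhibit immediately, and the enantiomer should average within about 10% of baseline. A slight enantiomer decline could come from desensitization or traces of active drug.
5. Average each pulse separately across about ten cells, because the enlargement varies widely. Combining the first two peaks could make an active batch look inert.

A first peak that is unchanged or reduced relative to the enantiomer, followed by inhibition, counts as ordinary onset of block. A rise followed by inhibition is the expected lotilaner pattern and should be reported pulse by pulse. She should accept the batch as active if the controls pass and later peaks are inhibited, and confirm its potency with a separate preincubation curve.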